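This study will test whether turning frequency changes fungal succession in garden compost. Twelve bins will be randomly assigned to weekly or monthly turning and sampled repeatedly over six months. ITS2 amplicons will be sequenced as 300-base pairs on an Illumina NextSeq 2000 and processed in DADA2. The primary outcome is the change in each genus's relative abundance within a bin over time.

All primer-free reads will pass through paired-end Trimmomatic with SLIDINGWINDOW:5:20 before filtering. Surviving pairs will enter DADA2 with truncLen=0. Quality can collapse midway through the reads of particular taxa, which then fail filtering or merging. Standard processing could therefore conceal an entire bloom, and randomization would not protect against this. Cutting each read where it deteriorates recovers such taxa, provided the mates still overlap. Because the effect's prevalence on this instrument is unknown, we will compare retention and genus counts with and without trimming at every time point.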